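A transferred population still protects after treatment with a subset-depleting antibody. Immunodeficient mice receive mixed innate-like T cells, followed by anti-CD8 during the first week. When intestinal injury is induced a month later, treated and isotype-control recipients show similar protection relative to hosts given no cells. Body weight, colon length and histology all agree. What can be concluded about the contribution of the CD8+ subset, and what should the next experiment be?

You can conclude that protection survives early anti-CD8 treatment, but not yet that CD8+ cells are dispensable. The three readouts confirm protection without showing which cells were present at injury. There are three main explanations:

1. CD8+ cells survived in the gut or recovered during the three or more weeks without antibody, which is quite plausible in a lymphopenic host. Lung MAIT grafts in Rag/gamma-c hosts can end up with a roughly normal CD8+ share after brief, early depletion, even when conventional T cells are cleared, although your cells and tissue may differ.
2. CD8-negative cells are sufficient, perhaps after expanding to fill the space. CD8+ cells could still contribute redundantly.
3. Protection is saturated, so losing one subset makes no detectable difference.

First, repeat the transfer and depletion in three or four mice per group, and count donor subsets in colonic lamina propria, epithelium and spleen just after treatment and on the day injury would begin. Blood alone can miss tissue survivors. Bound antibody can also mask CD8, so use a validated noncompeting clone, and check your depleting antibody's target, since anti-CD8β spares CD8αα cells.

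The decisive experiment is to transfer equal numbers of sorted CD8+ or CD8-negative cells, alongside mixed and no-cell groups, ideally including a lower dose to avoid saturation. Verify engraftment and phenotype at endpoint. Protection by both subsets indicates redundancy, while protection only by CD8-negative cells, with comparable engraftment, identifies them as the main protectors.

If sorting yields too few cells, maintain anti-CD8 at about 200 µg weekly through injury and confirm depletion in the gut.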